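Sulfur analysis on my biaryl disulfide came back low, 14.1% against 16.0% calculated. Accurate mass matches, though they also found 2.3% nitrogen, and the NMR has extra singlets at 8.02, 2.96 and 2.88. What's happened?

Your sample almost certainly contains DMF. Those three singlets match it in CDCl3, and it explains the nitrogen. DMF is 19.2% nitrogen, so 2.3% corresponds to 12% by weight, which dilutes 16.0% sulfur to exactly the 14.1% you found. Accurate mass still matches because the compound itself is unchanged.

To remove it:

- Dissolve the sample in ethyl acetate, or toluene if solubility is poor. Avoid DCM, which holds DMF in the organic layer.
- Wash three to five times with 5% aqueous lithium chloride, then with brine, and dry and evaporate.
- Grind the solid and leave it under high vacuum overnight at 40 to 50 °C, keeping well below its melting point.

If you only have a few milligrams, evaporate from toluene or heptane several times and then dry, to avoid transfer losses. DMF that persists at a constant ratio suggests a solvate, so recrystallise from a different solvent.

Before resubmitting, check by NMR that the 2.96 and 2.88 peaks have gone and no new solvent has replaced them. Any yield or concentration calculated from this batch's weight should be multiplied by 0.88.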